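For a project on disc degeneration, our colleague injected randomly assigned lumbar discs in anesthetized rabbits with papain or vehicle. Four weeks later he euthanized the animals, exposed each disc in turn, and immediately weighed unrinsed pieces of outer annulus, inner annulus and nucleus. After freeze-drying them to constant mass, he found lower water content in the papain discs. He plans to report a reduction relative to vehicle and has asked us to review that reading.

Keep the comparison with vehicle and report it as planned. Calculate each sample's percent water as 100 × (wet − dry)/wet, then estimate papain minus vehicle by region. Account for rabbit and disc level, and adjust the confidence intervals for multiple comparisons. Any claim about matrix loss should rest on a separate glycosaminoglycan assay.

This reading would need more care had the discs been isolated and left to swell in medium. Under those conditions the control outer annulus can gain water, so treated tissue at its native hydration appears to have dried. Day 0 discs from the same animals are then needed to tell which group shifted. Reports of that effect are inconsistent across labs, and anyone starting cultures should test for it by comparing fresh and vehicle discs.

His discs remained inside living rabbits until sampling and went to the balance without soaking. There was no culture period in which controls could swell. The vehicle discs are the appropriate reference, and no additional group is needed.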